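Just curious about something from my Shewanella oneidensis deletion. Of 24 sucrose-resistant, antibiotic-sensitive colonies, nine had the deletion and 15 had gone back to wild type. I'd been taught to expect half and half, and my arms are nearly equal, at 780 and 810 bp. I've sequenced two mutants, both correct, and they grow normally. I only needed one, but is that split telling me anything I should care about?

No, that split is entirely consistent with half and half. With 24 colonies and even odds, you'd get a result at least that lopsided about 30% of the time, and anything from roughly 7 to 17 deletions would be unremarkable. The 30 bp difference between your arms is negligible. Even a real, modest bias wouldn't be worrying, since equal arms don't always recombine equally well, and colonies from one culture can be siblings from a single early excision.

The pattern worth noticing is dozens of wild-type colonies and no deletions, which can mean that losing the gene is harmful or lethal. You have nine deletions, two confirmed by sequencing and growing normally. Freeze both, so you have a second isolate to check any phenotype against, and carry on.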